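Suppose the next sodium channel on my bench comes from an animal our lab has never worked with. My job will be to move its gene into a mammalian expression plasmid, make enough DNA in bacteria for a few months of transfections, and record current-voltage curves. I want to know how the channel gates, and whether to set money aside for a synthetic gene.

I'll reserve the money but test first. Two poison frog NaV1.4 genes in pcDNA3.1 recombine in E. coli despite routine codon optimization, whereas maximally divergent versions are stable and functional. The cause is uncertain, and my gene may behave differently.

If full sequencing after large-scale regrowth shows it intact, I'll keep it. If it rearranges even in a strain for unstable DNA at 30 °C, with my backbone control unaffected, I'll change as many bases as the protein allows, order without automatic optimization, and retest stability and function.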